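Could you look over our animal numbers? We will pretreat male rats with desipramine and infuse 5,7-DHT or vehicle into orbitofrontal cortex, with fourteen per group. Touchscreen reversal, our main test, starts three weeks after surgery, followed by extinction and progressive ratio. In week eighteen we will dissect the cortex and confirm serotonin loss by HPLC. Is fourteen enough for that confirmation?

Add a separate set of lesioned and sham rats, prepared identically, and collect their brains in week three as reversal begins. That is the comparison to power.

Cortical infusion largely spares the raphe cell bodies, and serotonin returns, probably as axons regrow. An orbitofrontal deficit of roughly 80% at three weeks can vanish by about three months. Expect sham-like values in week eighteen, however many rats you use.

1. Calculate rats per group as 16 × (SD/difference)² + 1, for 80% power at a two-sided alpha of 0.05. Assuming an SD of 30 percentage points and an 80-point deficit gives four. Substitute your own SD and add spares.
2. Compare raw serotonin, noradrenaline and dopamine concentrations with shams, in both the target and neighboring cortex.
3. Add another collection during progressive ratio if you will claim that depletion lasted that long. The timing of recovery rests on limited evidence, and a late null result could simply reflect restored serotonin.
4. Report week eighteen as a measure of recovery, and exclude no rat for having normal levels then.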